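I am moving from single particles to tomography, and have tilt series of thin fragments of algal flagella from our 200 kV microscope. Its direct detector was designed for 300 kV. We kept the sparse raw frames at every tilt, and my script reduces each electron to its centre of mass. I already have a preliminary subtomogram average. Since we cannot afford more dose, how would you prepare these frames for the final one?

Keep the centre of mass only for events of one to four pixels, and give each pixel of a larger, N-pixel event 1/N of a count. Do this after gain correction, thresholding and grouping connected pixels.

Below the design voltage, more electrons leave a faint tail, probably through backscattering, which pulls the centre of mass off the entry point. The brightest pixel appears to stay closer. Even spreading is better still, because it damps the fine-scale noise from badly located electrons. This happens in the sensor, so tilting does not remove it.

To confirm the cutoff, build averages from each event size with equal counts and the same subtomograms and alignments. Look for the size at which the half-map Fourier shell correlation (FSC) drops sharply. Then compare the new rule with your old script on all events, using SNR = 2FSC/(1 − FSC), and repeat processing from motion correction.

At 200 kV, expect only around a tenth more SNR at half Nyquist, and less at coarser detail. The evidence comes from single particles on one detector model, so rely on your own comparison.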